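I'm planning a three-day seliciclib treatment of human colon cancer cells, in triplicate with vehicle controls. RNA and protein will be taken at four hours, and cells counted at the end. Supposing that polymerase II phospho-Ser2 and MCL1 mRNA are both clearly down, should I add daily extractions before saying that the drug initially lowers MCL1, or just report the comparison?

A treatment lasting days does make me pause, because cells can adjust until the original effect is hidden. An acidification blocker can spare virus yield when present throughout but slash it when newly added, possibly for that reason. With seliciclib, MCL1 can return to control levels or above within a day, even while phosphorylation stays low.

To mislead you, though, rebound has to happen before the RNA is collected. Yours comes from four hours, when the initial fall is visible, with inhibition confirmed alongside it. Later extractions would answer a different question. Report the comparison as it stands: at four hours, seliciclib lowers both phospho-Ser2 and MCL1 mRNA.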